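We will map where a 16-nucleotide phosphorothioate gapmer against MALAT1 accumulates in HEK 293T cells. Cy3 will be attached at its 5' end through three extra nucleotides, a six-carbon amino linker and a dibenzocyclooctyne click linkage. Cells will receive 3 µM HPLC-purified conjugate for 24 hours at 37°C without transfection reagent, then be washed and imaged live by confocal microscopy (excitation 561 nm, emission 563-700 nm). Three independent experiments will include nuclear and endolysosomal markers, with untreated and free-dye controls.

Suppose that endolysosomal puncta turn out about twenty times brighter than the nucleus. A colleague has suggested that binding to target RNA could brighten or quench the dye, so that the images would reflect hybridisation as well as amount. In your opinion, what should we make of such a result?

Let's travel with the gapmer. Its phosphorothioate backbone sticks to surface proteins, it is endocytosed, and over hours it collects in late endosomes and lysosomes. A small fraction escapes and reaches MALAT1 in the nucleus. Washing and prompt live imaging should preserve that distribution, and Cy3 is largely indifferent to endosomal acidity.

Does finding the target change its brightness? Cy3 responds to stacking and protein contact, typically by something like twofold. To explain the whole contrast, we would need about 95% quenching across the nuclear population. Here the dye is spaced away from the duplex, and much of the nuclear gapmer is probably bound to protein instead of MALAT1. Hybridisation could shift the ratio modestly, but is very unlikely to create it.

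Is the dye still attached after hours among lysosomal nucleases? The click linkage is stable, but the three extra nucleotides could be cut if their linkages are ordinary phosphodiesters. Gapmer could then escape unlabelled, making us underestimate nuclear delivery, and free dye added outside would not fully control for that. We should confirm the spacer chemistry and, if it is unprotected, check cell extracts on a denaturing fluorescence gel before quantifying delivery. To overturn the localisation, though, most of the gapmer would also have to leave the vesicles, which is unlikely given how inefficient escape is.

We should read the result as real concentration of the gapmer in endolysosomes, with a much lower nuclear concentration, as expected without transfection reagent. The colleague's mechanism is too small to change that conclusion. We report twentyfold as a background-corrected fluorescence intensity ratio. It is not an exact concentration ratio or a ratio of total amounts, since the nucleus is much larger than the puncta, and a dim nucleus can still contain enough gapmer to knock down MALAT1.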